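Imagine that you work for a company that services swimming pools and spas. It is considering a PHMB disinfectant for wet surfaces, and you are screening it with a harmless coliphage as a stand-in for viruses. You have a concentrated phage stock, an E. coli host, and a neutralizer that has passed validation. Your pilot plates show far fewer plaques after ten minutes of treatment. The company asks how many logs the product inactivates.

Most of you would pick a countable plate, compare it with the control, and take the logarithm. But what makes a plaque? One phage does, and so do a hundred live phages stuck together. PHMB can cause such clumping, so in principle you could report two logs having destroyed nothing. Your neutralizer validation cannot warn you, because its phage never met active disinfectant.

So build the experiment to reveal inconsistency. Start with at least 10⁷ plaque-forming units per mL and realistic soil. Use a water control and several concentrations, including the label dose, in three independent trials. Sample before addition and at 2, 10, 20 and 30 minutes, diluting immediately 50-fold into neutralizer. Mix and hold every tube alike. Plate consecutive tenfold dilutions, going past where you expect a blank, because dilution may break clumps apart.

Now comes the part that matters most. Work out a titer from every dilution: plaques times fifty, divided by the product of mL plated and dilution. Then compare neighbors. If two equally plated dilutions total N plaques, the weaker should hold about N/11, with a standard deviation of 0.29√N. For 110 plaques, that is ten, give or take three. Next compare times. Dead phages don't revive, so titers shouldn't climb by more than your water control scatters.

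If both checks pass, report log₁₀ of control over treated, and call it a reduction in plaque-forming units, since stable clumps could escape notice. If either keeps failing, don't average. Say that inactivation is not quantifiable and aggregation is suspected. Give the highest well-supported titer at or after your contact time as minimum survival, which may itself rule out four logs.

The evidence here is sparse, the bias is unmeasured, and there is no validated way to disperse the clumps. Before claiming kill, compare treated and untreated phage by electron microscopy. Intact clusters suggest aggregation, while empty heads and broken tails show destruction. Unchanged protein gels settle nothing. Finally, try several isolates before recommending the product.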